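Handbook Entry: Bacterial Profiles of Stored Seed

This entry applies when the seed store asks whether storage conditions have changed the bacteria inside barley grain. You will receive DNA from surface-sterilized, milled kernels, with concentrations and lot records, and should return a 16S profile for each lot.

Most people reach for universal primers, which mainly amplify the grain's organelles.

1. Use 799F/1193R with size selection, because these V5–V7 primers disfavor chloroplasts and the mitochondrial product is longer.
2. Sequence a pilot, because labs' results vary from negligible host reads to over 90%.
3. If host reads dominate, add barley-matched rRNA gene blockers to the first PCR, with 3′ C3 spacers to prevent extension.
4. Target whichever organelles appeared, because needs differ. Galls can gain twentyfold from blocking both, while wheat leaves may need only mitochondrial blocking.
5. Resequence, because barley may respond differently.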